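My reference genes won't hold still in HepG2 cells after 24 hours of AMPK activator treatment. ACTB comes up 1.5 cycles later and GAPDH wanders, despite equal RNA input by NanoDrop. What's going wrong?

Most likely the treatment really is changing your reference genes. A day of AMPK activation slows growth and alters metabolism, so neither ACTB nor GAPDH is a safe choice. Normalising to an ACTB signal that is 1.5 cycles late would make an unchanged target look about 2.8-fold induced.

There are three causes worth considering, likeliest first:

- If the genes shift by different amounts, as yours seem to, suspect regulation. Screen TBP, HMBS, HPRT1, PPIA, YWHAZ and RPLP0 across vehicle and treated samples, rank them with geNorm or NormFinder, and use the geometric mean of the best two or three.
- If all genes come up late together, suspect unequal usable RNA or inhibited reverse transcription. NanoDrop also counts DNA and degraded RNA, so treat with DNase, measure by Qubit or RiboGreen, and check integrity. Clean up samples with A260/230 well below 1.8.
- If treated wells have floating cells or much lower RNA yields, suspect toxicity. Drop to the lowest dose that gives a clear phospho-ACC response, or harvest at 6 to 8 hours.

The quickest test uses the RNA you already have. Requantify three vehicle and three treated samples, reverse transcribe 500 ng of each in one batch with an equal amount of spike-in RNA, and run the candidate panel. A steady spike-in and steady candidates alongside late ACTB confirm regulation. A late spike-in points to inhibition, which you can check by repeating the reverse transcription with fivefold less RNA. Aim for references whose group means differ by less than about 0.5 cycles, with no dose trend.

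If nothing holds still, add the spike-in at lysis in proportion to cell counts from parallel wells and report expression per cell. For the next experiment, seed so that vehicle wells are still below about 80% confluence at harvest, because controls that outgrow the treated cells introduce their own differences.

Your existing experiment is probably recoverable, so renormalise it to the validated references before repeating any culture work.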